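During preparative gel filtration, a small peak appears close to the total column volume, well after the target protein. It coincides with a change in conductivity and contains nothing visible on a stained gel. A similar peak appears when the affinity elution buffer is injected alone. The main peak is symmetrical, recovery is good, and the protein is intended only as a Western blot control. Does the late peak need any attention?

No, it needs no attention. The late peak is small molecules from the affinity elution buffer, most likely imidazole if this was a nickel purification. They enter essentially all the pores in the resin and emerge near the total column volume, along with the salts that change the conductivity. Your buffer-only injection confirms the source, and shows that the column has exchanged your protein into the running buffer.

Pool the main peak, leave out the late fractions, and measure the concentration against a running buffer blank. Freeze small aliquots at −80 °C, or store some ready to load in SDS sample buffer at −20 °C. For the first blot, try about 1, 10 and 50 ng, since purified protein easily gives a saturated band, and leave an empty lane between the control and your samples.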